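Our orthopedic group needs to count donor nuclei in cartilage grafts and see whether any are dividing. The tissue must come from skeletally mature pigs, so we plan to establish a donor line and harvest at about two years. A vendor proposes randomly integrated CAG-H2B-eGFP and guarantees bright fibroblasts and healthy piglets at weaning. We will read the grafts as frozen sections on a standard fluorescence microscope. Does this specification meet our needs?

Green donor nuclei arise because tagged histone is packed into chromatin, and with CAG that happens heavily throughout the pig. Severe neurodegeneration can follow at three to five months, after your guarantee ends. Overexpression is probably responsible, though proof is lacking. Request a heterozygous, promoterless IRES-H2B-eGFP insertion in the ACTB 3′ untranslated region, leaving actin's coding sequence and polyadenylation signal intact. Nuclei will be about half as bright, enough to count, and donors should mature healthy. Make acceptance depend on normal gait well past five months and GFP matching DAPI in frozen cartilage.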